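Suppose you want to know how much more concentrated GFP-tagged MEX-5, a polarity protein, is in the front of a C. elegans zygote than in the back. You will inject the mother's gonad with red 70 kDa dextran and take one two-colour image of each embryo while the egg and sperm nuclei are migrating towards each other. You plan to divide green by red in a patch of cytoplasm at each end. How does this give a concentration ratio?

Begin with what a patch emits. After background subtraction, its green intensity is G = a × v × P. Here P is protein concentration, a is the green brightness factor, and v accounts for accessible volume and optical losses shared by both colours. Likewise, red intensity is R = b × v × D, where b is the red brightness factor and D is dextran concentration.

Dividing cancels v, and comparing the ends cancels a and b:

(G/R)front ÷ (G/R)back = (Pfront/Pback) × (Dback/Dfront).

The result is the protein ratio whenever dextran is equally concentrated in the two patches.

That condition fails in the spindle region of early C. elegans embryos after nuclear envelope breakdown. Dextran accumulates there, pushing the last factor below one and shrinking the apparent enrichment.

Your images, however, are taken during nuclear migration. The envelopes are intact, the mitotic spindle has not formed, and both patches are cytoplasm. Whatever draws dextran to the spindle later has no bearing on these pixels. Divide green by red as planned, and report the front value over the back value.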